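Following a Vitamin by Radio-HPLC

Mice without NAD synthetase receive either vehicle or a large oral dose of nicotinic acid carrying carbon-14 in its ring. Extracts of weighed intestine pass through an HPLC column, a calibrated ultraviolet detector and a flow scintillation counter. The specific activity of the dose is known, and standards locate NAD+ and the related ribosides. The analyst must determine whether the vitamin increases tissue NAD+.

Base the verdict on the ultraviolet peak. Radioactivity can miss synthesis because BST1 trades the radioactive base of nicotinic acid riboside for endogenous nicotinamide, yielding nonradioactive nicotinamide riboside that bypasses the synthetase.

Obtain total NAD+ per gram from absorbance, labeled NAD+ from radioactivity divided by specific activity, and unlabeled NAD+ by difference. Subtract vehicle means from each, with confidence intervals. A higher total establishes expansion. If the gain is nonradioactive, suspect exchange. Support for this route is still limited, so verify that radioactive nicotinic acid riboside and nonradioactive nicotinamide riboside both increase.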